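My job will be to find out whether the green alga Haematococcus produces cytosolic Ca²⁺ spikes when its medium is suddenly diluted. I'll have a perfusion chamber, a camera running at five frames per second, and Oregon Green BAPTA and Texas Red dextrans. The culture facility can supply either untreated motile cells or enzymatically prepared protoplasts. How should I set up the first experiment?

One option removes a barrier, which ought to let the membrane stretch more. But that only improves the response if everything needed to respond survives the removal. The barrier could itself be involved in detection, or cells could change on losing it.

In Chlamydomonas, limited evidence says that wall-deficient mutants lack the hypo-osmotic spikes seen in walled cells, while being more responsive to salt. Wall-membrane contacts might explain the silence, but that's unproven. Digesting a wall also differs from inheriting a defective one, and this is another species. So I have only a suspicion that protoplasts would give a false negative, though it's enough to stop me relying on them alone.

I'll start with untreated, walled cells, and run any protoplasts alongside them, checking that they stay intact. Spikes confined to the walled cells would show that the preparation matters. For the shock, I'll borrow the rapid switch from buffer to deionized water with 50 µM CaCl₂.

My provisional threshold will be a 3% rise in the green/red ratio over two consecutive frames. That figure belongs to Chlamydomonas, so I'll adjust it against unstimulated Haematococcus traces. If either preparation stays flat, I'll try 120 mM NaCl, where a spike would confirm that the dye can report Ca²⁺.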